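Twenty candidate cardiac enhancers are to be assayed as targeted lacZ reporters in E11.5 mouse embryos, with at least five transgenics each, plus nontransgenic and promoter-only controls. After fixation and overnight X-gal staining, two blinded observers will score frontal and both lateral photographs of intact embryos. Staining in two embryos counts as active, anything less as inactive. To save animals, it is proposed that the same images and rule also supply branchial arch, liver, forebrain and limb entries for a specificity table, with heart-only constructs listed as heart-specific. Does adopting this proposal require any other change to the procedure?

At E11.5 the heart bulges beneath a thin body wall, where substrate reaches it readily and blue product is easy to see. The branchial arches and limb buds are exposed, and the forebrain lies under thin tissue, so frontal and lateral views serve these reasonably well too. Targeted integration limits position effects, while the nontransgenic and promoter-only embryos reveal endogenous staining and vector background.

The liver is less comparable. It is dense, colored by blood, and partly hidden by the body wall, limbs and curled tail. X-gal may reach its interior poorly even overnight, and weak staining that does develop may be invisible from outside. Strong expression could still show, but a blank liver in a photograph is weaker evidence than a blank limb. Two observers and five embryos all share this limitation, and negative controls cannot reveal missed signal.

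For the original cardiac screen that hardly mattered. In the specificity table, however, absence becomes the claim, and an enhancer active in both heart and liver risks being listed as heart-specific. Resolving this takes no more animals, and the extra work can be confined to constructs about to receive that label.

Adopt the proposal with one addition. After photography, and before any postfixation, take the embryos from apparently heart-only constructs, expose and bisect their livers, and return them to X-gal overnight alongside controls opened the same way. Score the cut surfaces blind under the same two-embryo rule. If the liver stains above the controls, list the construct as active in both organs. If it stays blank, list it as heart-specific among the tissues examined. For constructs left unopened, record a blank liver as not assessed.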